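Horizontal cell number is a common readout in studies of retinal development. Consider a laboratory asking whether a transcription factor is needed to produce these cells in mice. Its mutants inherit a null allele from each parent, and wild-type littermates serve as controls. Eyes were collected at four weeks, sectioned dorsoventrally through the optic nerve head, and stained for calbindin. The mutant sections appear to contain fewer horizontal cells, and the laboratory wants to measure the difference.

Most workers would count the existing sections at matched eccentricities and compare animals by genotype, and here that is correct. The dorsoventral plane can mislead when deletion varies by region. Rx-cre, for example, may delete completely in nasal retina but patchily elsewhere, which calls for nasotemporal sections or oriented wholemounts. These mutants, however, inherited two null alleles, so no cell can have escaped deletion. Count horizontal cells per millimetre at equivalent positions, average within each mouse, and compare the groups as usual.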